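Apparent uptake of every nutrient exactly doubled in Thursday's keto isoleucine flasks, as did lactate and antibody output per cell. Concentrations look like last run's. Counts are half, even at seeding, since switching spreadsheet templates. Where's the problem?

The problem is almost certainly the cell count calculation in the new template, most likely a missing twofold correction for the 1:1 trypan blue dilution. Per-cell rates are concentration changes divided by integrated viable cell density, so halving every count doubles them all exactly. Unchanged concentrations suggest the cultures behaved as usual, and a discrepancy already present at seeding is too early to be an effect of keto isoleucine.

The quickest check is to enter one of Thursday's raw counts into both templates and work it out by hand as well. On a standard hemocytometer, cells per mL equals the mean count per large square times the dilution factor times 10,000. A mean of 50 with 1:1 trypan blue should therefore give 1 million per mL. If the new sheet gives 500,000, look for a dilution factor that is set to 1 or left out of the formula.

If that factor is right, check whether the sheet divides by four squares when you counted two, or averages your count with an unused replicate entered as zero. With an automated counter, compare the instrument's export with the sheet, and check any conversion between total cells and density for a wrong flask volume.

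Should both templates agree, check the counter's own dilution setting and recount a flask by hand if any are still running. Real underseeding is unlikely, since half as many cells would hardly produce the same concentration changes.

Once you've fixed the formula, recalculate from the raw counts, and you shouldn't need to repeat the run. Measured titers, percent viability and specific growth rates are unaffected by a constant counting factor. Do review everything else that has used the new template, because any flasks seeded from its numbers will have received twice the intended cells. Then lock the formula cells and label the input as "dilution factor (2 for equal volumes)", since 1:1 is easily entered as 1.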